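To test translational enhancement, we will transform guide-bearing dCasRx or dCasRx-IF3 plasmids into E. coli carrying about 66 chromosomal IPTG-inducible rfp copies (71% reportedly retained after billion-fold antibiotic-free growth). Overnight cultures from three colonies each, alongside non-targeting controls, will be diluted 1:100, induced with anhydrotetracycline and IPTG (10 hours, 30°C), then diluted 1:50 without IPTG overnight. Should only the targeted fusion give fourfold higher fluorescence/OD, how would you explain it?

Let's imagine we wrongly credit translation and work backwards. Each transformant starts from one cell, so it could inherit an unusual rfp copy number that our non-targeting controls cannot reveal. To get fourfold, though, we would need about 260 copies in the targeted fusion, or about 16 in every comparison strain. The reported retention is 71% over roughly 30 generations, which is comparable to the scale of our experiment and amounts to only a 1.4-fold difference. An odd colony is possible, but three independent colonies sorting that strongly by both guide and fusion is unlikely.

We also withdraw IPTG, so a culture that stalls could retain more previously made RFP per cell. To explain fourfold by dilution alone, it would need about two fewer doublings, leaving roughly a quarter of the final OD. We would see that in readings we already collect, and an overnight incubation gives slower cultures time to catch up.

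We would therefore explain the result as guide-directed, IF3-dependent enhancement of RFP expression. Most likely, dCasRx holds IF3 near the ribosome-binding site and promotes initiation. The unfused protein argues against binding alone, and the non-targeting fusion argues against a general IF3 effect. Measuring rfp mRNA would show whether accompanying transcript stabilisation contributes to the fourfold gain.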